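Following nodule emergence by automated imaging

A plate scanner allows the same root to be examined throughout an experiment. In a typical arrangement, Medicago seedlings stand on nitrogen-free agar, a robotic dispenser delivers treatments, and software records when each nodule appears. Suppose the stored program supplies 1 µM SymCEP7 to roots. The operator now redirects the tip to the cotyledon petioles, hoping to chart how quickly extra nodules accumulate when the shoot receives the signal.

With that reservoir unchanged, expect the curve to rise later and finish below the water control. Petiole delivery bypasses the root endodermis, which probably explains why far less peptide is needed. Promotion occurs between 10 pM and 10 nM, becomes undetectable at 100 nM, and turns to inhibition at 1 µM. Load water and tenfold dilutions spanning 1 pM to 1 µM, and compare each dose separately with water. Reset the schedule too. Roots need about two days of pretreatment, whereas shoots respond when dosed at inoculation. Limited evidence suggests that next-day dosing fails, which a delayed group can check.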